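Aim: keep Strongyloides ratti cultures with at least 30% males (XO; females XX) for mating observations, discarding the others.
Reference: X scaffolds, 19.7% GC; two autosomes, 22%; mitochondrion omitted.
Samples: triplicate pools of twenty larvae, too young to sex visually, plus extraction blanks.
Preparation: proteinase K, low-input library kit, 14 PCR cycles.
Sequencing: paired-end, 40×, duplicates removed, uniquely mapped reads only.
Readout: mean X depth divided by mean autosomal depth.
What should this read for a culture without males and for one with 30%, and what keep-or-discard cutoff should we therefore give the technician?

Females carry two X copies per pair of autosomes and males carry one, so with equal DNA per larva the ratio is one minus half the male fraction. That gives 1.00 without males and 0.85 with 30%, provided X and autosomal fragments are recovered equally well.

Your GC figures put that condition in doubt. The gap between 19.7% and 22% looks small, but in such AT-rich DNA, recovery can fall steeply as GC drops, and fourteen PCR cycles compound the difference. Findings on whether this skews the X ratio vary from lab to lab. A disadvantage of just over 1% per cycle would bring an entirely female pool down to about 0.85. I cannot tell how large the bias is with your kit, but its likely direction would make you keep cultures without males. Removing duplicates does not restore fragments that were never recovered, triplicates share the bias, and blanks only reveal contamination. Unique mapping could shift the baseline too, if the X scaffolds are more repetitive.

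Read counting noise is negligible at 40× across whole chromosomes, and mitochondrial depth does not enter your ratio. Sampling the larvae matters more: sixty animals give a standard error of about six percentage points near 30% males, or 0.03 in the ratio. That will usually separate 20% from 40%, although cultures close to 30% can fall either way. For choosing cultures to watch mating, that seems tolerable.

The missing piece is therefore a measured female baseline. Infective third-stage larvae are all female, so they provide one without visual sexing or the male embryos that adult females might carry. Process triplicate pools of them alongside the samples, matching DNA input, PCR and analysis, and call their mean ratio F. A culture without males should read about F, and one with 30% males about 0.85 times F.

Tell the technician to keep a culture when its three-pool mean is at or below 0.85 times F. If the controls read 1.00, the cutoff stays at 0.85; if they read 0.90, for example, it becomes 0.765.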